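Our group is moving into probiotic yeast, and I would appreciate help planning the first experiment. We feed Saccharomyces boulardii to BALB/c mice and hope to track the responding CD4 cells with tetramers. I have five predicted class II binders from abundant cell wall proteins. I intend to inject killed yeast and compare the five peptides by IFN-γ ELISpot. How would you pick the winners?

I would immunize with the peptides and save the yeast for the plate. Yeast offers so many epitopes that cells recognizing yours could remain undetectably rare. Once peptide has expanded them, they can report whether presenting cells generate that epitope from whole yeast.

1. Give each group one peptide subcutaneously, using 100 µg with 25 µg LPS in incomplete Freund's adjuvant. Add an adjuvant-only group.
2. Harvest spleen and draining nodes on day 12. Combine 500,000 CD4 cells with 300,000 irradiated naive splenocytes per well.
3. Test killed yeast, peptide (25 µg/mL), irrelevant peptide, medium and ConA separately for about 46 hours.
4. Advance a candidate only when its medium-subtracted yeast and peptide counts both exceed those of the adjuvant group.
5. Try two tetramers on magnetically enriched mesenteric node cells. Fed mice should have more CD44-high CD4 binders than sham-fed mice, with little CD8 binding.

This plan extrapolates from one bacterium in C57BL/6 mice, so pilot several yeast doses and check that immunized and control animals separate.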